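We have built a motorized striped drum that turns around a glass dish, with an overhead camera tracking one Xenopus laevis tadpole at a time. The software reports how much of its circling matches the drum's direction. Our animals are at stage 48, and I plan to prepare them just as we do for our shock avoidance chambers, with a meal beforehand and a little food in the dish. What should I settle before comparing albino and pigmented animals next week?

Change the preparation first, so that the animals enter the drum after about 24 hours without food. Your avoidance chambers need fed tadpoles because hungry ones fail to learn. In the drum, a full tadpole is liable to hang motionless, and no camera can extract a swimming direction from that. Scoring those tracks as failures would suggest poor sight, while filtering them out would discard much of your data.

Move both groups into clean medium when their last meal ends, one day ahead. Since you record animals singly, stagger the transfers so that each has a similar fast. Omit the test morning's meal and keep the dish free of food. Run the drum both ways, average the two following scores, and report time spent stationary alongside them. Feed each animal when it finishes.

A day's fast is a starting point drawn from experience, and the best duration has not been established. Try it on a few animals of each type, confirming that most swim and stay healthy. If tracks still show little movement, check for carried-over food before changing the stripes.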